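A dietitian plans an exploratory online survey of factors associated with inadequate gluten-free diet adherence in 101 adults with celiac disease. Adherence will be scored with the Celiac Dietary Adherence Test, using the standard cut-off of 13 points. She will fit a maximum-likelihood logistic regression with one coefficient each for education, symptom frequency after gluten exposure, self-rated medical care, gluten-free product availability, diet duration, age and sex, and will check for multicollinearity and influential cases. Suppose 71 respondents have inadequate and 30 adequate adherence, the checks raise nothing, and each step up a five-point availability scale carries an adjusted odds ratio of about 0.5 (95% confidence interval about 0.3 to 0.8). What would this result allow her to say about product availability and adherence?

The information in this model is limited by the smaller outcome group, so 30 adequate adherers support seven coefficients, or about four each. Maximum likelihood tends to push odds ratios away from one in such samples, and that error does not cancel between groups. Its likely size is modest, roughly 10 to 15% on the log scale. The observed log odds ratio is about −0.69 with a standard error near 0.25, so correction would move the odds ratio to roughly 0.55, with an upper limit around 0.85 to 0.9. Erasing the finding would take about 30% shrinkage with no accompanying reduction in standard error. The ordinary interval width and clean diagnostics give no hint of the separation or instability that would make this likely.

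The groups may also differ in more than their gluten avoidance. The adherence test includes tiredness, headaches and confidence in managing the diet, while availability is self-rated. People who feel unwell or discouraged could rate both unfavourably, and adjusting for symptoms after gluten exposure would only partly remove this. Such a tendency could contribute to the estimate, but nothing given suggests that it accounts for a near halving of the odds at every step, and access to suitable food has a plausible direct link with adherence. It mainly calls for naming the measures accurately and avoiding a causal claim.

She can say that, among these respondents, better reported product availability was associated with lower odds of inadequate adherence as classified by the test, after adjustment for the other six factors. Each step corresponded to roughly half the odds, with reductions of about 20 to 70% compatible with the data. This is a sound exploratory finding, which a Firth penalized fit would probably soften only slightly. It does not mean that the probability halves, since inadequate adherence is common here, or establish that improving supply would improve adherence.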